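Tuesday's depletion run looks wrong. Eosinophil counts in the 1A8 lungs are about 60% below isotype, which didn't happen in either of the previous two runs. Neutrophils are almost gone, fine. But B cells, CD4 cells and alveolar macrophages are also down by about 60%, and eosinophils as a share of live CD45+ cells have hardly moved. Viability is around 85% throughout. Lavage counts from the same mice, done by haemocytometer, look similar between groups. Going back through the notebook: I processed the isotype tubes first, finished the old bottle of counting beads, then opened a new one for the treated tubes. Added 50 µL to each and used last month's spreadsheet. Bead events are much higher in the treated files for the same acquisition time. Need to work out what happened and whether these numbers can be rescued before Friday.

This is almost certainly a bead artefact, and probably rescuable. The new bottle most likely has a higher concentration than the spreadsheet assumes. Dividing by 2.5 times as many beads would lower every population by 60% while leaving percentages and lavage counts alone.

- I'll compare both labels with the spreadsheet first, including product and units, since 2.5-fold is large for lot variation. If they differ, I'll multiply the treated counts by the new concentration over the one used, and check that the isotype value was right too.
- If the labels match, poor mixing is next, and either bottle could be responsible. I'll vortex and count the new beads on the haemocytometer, and compare bead events per second with the previous runs at the same flow rate to see which group is off.
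- I'll also check the bead gate for debris or doublets and regate if necessary.

If the number of beads added can't be established, I can recount any leftover suspension from both groups with one bottle. Otherwise, Friday gets percentages and lavage counts, with Tuesday's absolute lung counts excluded. I won't scale the groups to match, since that assumes the answer.

Neutrophil depletion should survive the correction, provided my gate doesn't rely on Ly6G, which 1A8 masks. Next time I'll use one bottle throughout, alternate groups and log the lot.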